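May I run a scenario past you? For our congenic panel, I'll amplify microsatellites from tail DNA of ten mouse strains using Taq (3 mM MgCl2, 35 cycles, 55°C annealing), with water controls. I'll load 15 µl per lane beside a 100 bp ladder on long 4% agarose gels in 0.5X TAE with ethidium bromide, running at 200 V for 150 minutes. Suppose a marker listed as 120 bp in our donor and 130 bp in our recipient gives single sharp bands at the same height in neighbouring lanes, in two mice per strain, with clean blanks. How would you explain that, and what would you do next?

The length difference has to exist in the tail DNA, survive amplification and then become a distance on the gel. At the source, listed sizes describe the animals originally typed, so a different substrain or a database error can remove an expected polymorphism. Agreement between two mice per strain makes a single tube mix-up unlikely, and clean blanks argue against a shared contaminating product.

During PCR, Taq can slip on the repeat and add a terminal adenine. Slippage mainly produces weaker products one or two repeat units shorter, while the extra base affects both alleles alike. Neither would turn alleles 10 bp apart into the same sharp band. Preferential amplification of one allele is also irrelevant when each inbred strain is amplified separately.

The remaining place to lose the difference is the gel. Agarose resolves less finely than polyacrylamide, but 120 and 130 bp differ by about 8%, which is within the reach of a long 4% gel. Their separation should be roughly a ninth of the distance between the 100 and 200 bp ladder bands, or about 2–3 mm if those lie 2–3 cm apart. That would be visible in neighbouring lanes. Heating or buffer exhaustion at 200 V in dilute TAE could spoil it, but would show as smeared or distorted bands and a poor ladder. Sharp, level bands argue against that, although a difference of 2–4 bp could still be missed.

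The likeliest explanation is that these stocks carry the same or nearly the same allele, and the listed sizes do not apply to them. The marker should be treated as uninformative for this cross and replaced with a nearby one, tested on donor, recipient and F1 or mixed DNA. Capillary sizing is worthwhile only if that exact position is essential, and strain identity needs checking if several other expected differences also disappear.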